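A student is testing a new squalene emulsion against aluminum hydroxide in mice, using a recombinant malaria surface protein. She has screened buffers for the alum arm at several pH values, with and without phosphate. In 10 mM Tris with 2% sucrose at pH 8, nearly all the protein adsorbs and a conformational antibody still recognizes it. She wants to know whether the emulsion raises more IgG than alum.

**1. Is her alum arm ready?**

No. Ionic strength is I = ½Σcz², summing each ion's concentration times its squared charge. Her Tris supplies about 5 mM and sucrose supplies none, against roughly 150 mM in physiological saline. With so little salt, alum can bind almost everything yet immunize poorly, flattering the emulsion.

**2. What should she prepare?**

She should start with 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, calculated after adding the adjuvant stock. She should recheck adsorption and epitopes, and keep mixing and holding times constant. Adsorption of 70–80% would not disqualify it. If she can afford only one alum arm, this is the one.

**3. How can she confirm the choice?**

The evidence for salt is narrow, so she should ideally give both formulations at 0.1, 1 and 10 µg of protein with aluminum held constant, alongside protein alone. She should choose by IgG across doses, supported by a functional assay, and compare that benchmark with the emulsion after every injection.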